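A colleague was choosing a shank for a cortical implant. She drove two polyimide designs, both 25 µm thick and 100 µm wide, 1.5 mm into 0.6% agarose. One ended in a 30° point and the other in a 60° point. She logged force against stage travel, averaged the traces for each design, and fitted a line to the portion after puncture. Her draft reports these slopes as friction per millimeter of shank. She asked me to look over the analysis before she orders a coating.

The 60° tip, at this thickness, sits where agarose can break in either of two ways. It may open a straight crack and advance at nearly constant force, as the 30° tip probably does. It may instead form branched conical cracks and compress the gel ahead, making the slope tens of times steeper or more. Her average could blend the two, and calling it friction could send her after the wrong fix. I would ask for the following work.

1. Run full-depth pilots, including the 60° design, and choose a load cell with generous margin above the largest force.
2. Fit each trace separately for the slope before puncture, Ki, and after it, Ke. Calculate φ = Ke/Ki. Values below about 0.3 suggest straight cracks. Higher values could mean cones or friction.
3. Most importantly, film new insertions with DiI at 2 mg/mL in ethanol, which enters cracks but not intact gel. Allow for a staining lag of seconds, and watch for changes of mode partway down.
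4. Compare actual penetration with stage travel. They nearly match for straight cracks, while penetration falls well short with cones.
5. Record withdrawal, since a substantial pull suggests friction or adhesion. Alternatively, compare bare and lubricated shanks, filming both because lubrication might alter the crack.
6. Classify the trials, then average within each mode and report how often each occurs.

She may yet be right about the coating. Lubrication can cut peak force roughly eightfold, and even a sharp probe's force can grow severalfold over deeper insertions. Results for sharp tips are mixed between labs, so she should confirm the pattern in her own gel. These modes have not been directly confirmed in living brain, so phantom force alone should not decide the design.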